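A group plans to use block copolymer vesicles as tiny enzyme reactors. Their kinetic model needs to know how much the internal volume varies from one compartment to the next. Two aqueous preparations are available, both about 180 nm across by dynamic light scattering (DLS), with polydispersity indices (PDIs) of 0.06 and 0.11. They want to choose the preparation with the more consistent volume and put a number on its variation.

Obtain the radius spread from small-angle X-ray scattering (SAXS) before calculating any volumes. The reason follows from how each signal forms.

In DLS, each particle contributes a decay exp(−Γt), weighted by its brightness. The logarithm of the normalized sum is approximately −⟨Γ⟩t + Var(Γ)t²/2, and PDI = Var(Γ)/⟨Γ⟩². Aggregates readily distort this slight curvature, while small particles barely register. Thus √PDI is an unreliable width, and the 0.06 preparation could be the broader one.

In SAXS, a thin shell of mid-membrane radius R scatters as [sin(qR)/(qR)]², with minima at q = nπ/R. Mixing radii fills these minima, so their depth encodes the spread.

Measure both preparations at about 1% w/w, reaching below π/R. Fit separate Gaussians for R and membrane thickness T, allowing for instrumental smearing and fixing the stabilizer's radius of gyration at √(contour length × Kuhn length/6). Check by transmission electron microscopy for small spheres, which the fit can miss.

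Finally, V ≈ (4π/3)(R − T/2)³ gives σV/V ≈ 3σR/(R − T/2) for modest spreads and nearly constant thickness. Choose the sphere-free preparation with the smaller value.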